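In human 293T cells, two small cell-fusion proteins, both NSP1-1 from rotavirus species I, fuse cells weakly when expressed alone but give no detectable fusion from IRES-GFP constructs, even though the proteins are untagged and cells turn green. An IRES (internal ribosome entry site) lets green fluorescent protein (GFP) be translated separately from the same transcript. Treating green, unfused cells as proof of inactivity would therefore discard working proteins.

The cause is unknown. The cassette may lower expression of the upstream protein. Timing is a serious alternative, because these two proteins fuse at 18 hours when expressed alone, whereas their IRES negatives come at about 48 hours, when small syncytia (fused, multinucleate cells) could have been lost.

Before accepting an IRES negative, compare that construct with the untagged gene alone in the same backbone. Use equal DNA and score separate wells at 18 and 48 hours. Include control wells with empty vector, a known fusion protein, and a GFP plasmid. A workable recipe is about 2 × 10^5 293T cells per well in 24-well plates, with 0.1 µg DNA and LyoVec reagent. Stain nuclei and F-actin to identify syncytia.

Then act on the outcome:

1. If the known fusion protein fails, make no negative call, and fix the assay or change cell line.
2. If only one format fuses at matched times, count the protein as active and use that format.
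3. If results follow time rather than format, score at the time that shows fusion.
4. If both formats fuse at both times, keep the reporter for that protein.
5. If neither fuses but the control does, try another line, such as monkey Cos7, and check protein expression.

Run this comparison before adding tags, even to check expression. With a C-terminal FLAG tag, the same two proteins are undetectable or mislocalized.

Several NSP1-1 proteins from species B and G, including another weak one, still fuse 293T cells from IRES constructs, so weak activity is not an established predictor of failure. In hamster BHK cells, one species G protein fuses clearly alone at 18 hours but not from its IRES construct at about 48 hours. Another shows a faint reverse pattern, so test both formats at both times. Whether other fusion proteins or reporter designs are affected isn't established, so check their negatives the same way.

IRES-GFP remains appropriate when it already gives clear syncytia and you only need a yes-or-no answer, or when you only need evidence of plasmid uptake and transcription. Accept those clear positives, and retest negatives alongside the untagged gene alone before dropping a candidate.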